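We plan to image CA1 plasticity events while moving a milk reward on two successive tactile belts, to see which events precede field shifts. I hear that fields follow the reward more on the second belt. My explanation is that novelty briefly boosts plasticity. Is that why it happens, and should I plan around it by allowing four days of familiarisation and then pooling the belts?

A passing novelty boost is not enough to explain it. In the belt setup known to show this bias, it is about as strong four days later. Coming second probably sustains it, though greater total practice might.

Not every lab gets the same result, so compare first and new belts in a few mice. If fields shift goalward, test another group after matching fixed-reward laps, roughly 700 per belt. Treat your four days as that test, and keep the event analyses separate by belt order unless the bias fades.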